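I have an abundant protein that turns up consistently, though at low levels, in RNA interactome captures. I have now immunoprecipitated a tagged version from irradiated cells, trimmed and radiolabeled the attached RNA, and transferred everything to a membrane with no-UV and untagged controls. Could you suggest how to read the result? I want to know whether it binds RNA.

Look beyond the expected mass, because a minor form migrating elsewhere may carry the label. Image the entire membrane, probe it for the tag with long and short exposures, and match bands before calling any a contaminant. Require label to depend on UV and tag. Divide each species' background-subtracted radioactivity by its own unsaturated tag signal.

Before reporting a subpopulation, exclude cleavage after lysis, even for bands present without UV. Suspect it if a band, particularly a faster one, grows during lysate incubation or weakens with protease inhibitors. An unlabeled main band may still bind RNA that labels poorly.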